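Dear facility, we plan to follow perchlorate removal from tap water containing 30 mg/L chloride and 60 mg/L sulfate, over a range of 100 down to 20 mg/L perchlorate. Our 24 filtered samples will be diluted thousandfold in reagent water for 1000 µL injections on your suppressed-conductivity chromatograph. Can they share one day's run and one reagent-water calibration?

They can share both, though sample and standard start out in different liquids, which often costs signal when the sample's other ingredients reach the instrument in quantity. With large injections of straight tap water, major anions can make perchlorate near 1 µg/L read 30–50% low, worsening with more volume or less perchlorate. Experience varies between labs, so anyone doing that work should check recovery.

Your dilution, however, leaves only 0.03 mg/L chloride and 0.06 mg/L sulfate beside 20–100 µg/L perchlorate. There will be no large anion tail to distort the peak. Send all 24 together, and we will bracket that range with ordinary standards, run our usual blanks, and multiply the results by 1000.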